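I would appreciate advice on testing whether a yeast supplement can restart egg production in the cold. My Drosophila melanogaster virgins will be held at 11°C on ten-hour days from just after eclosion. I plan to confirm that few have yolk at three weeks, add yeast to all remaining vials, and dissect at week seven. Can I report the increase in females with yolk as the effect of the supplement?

You could see that increase with no supplement. Yolk typically appears in roughly half of such females within two weeks, is least common around three, and comes back in about half by six to nine with no warming. This timing is not established for every strain, so first locate your low point by sampling untreated females at weeks 0, 1, 2, 3, 4, 6 and 9. Begin supplementation there, randomly leaving half the vials untreated. Compare the arms on the same dates, using at least four vials of ten each and counting females with any chamber at stage 8 or beyond.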